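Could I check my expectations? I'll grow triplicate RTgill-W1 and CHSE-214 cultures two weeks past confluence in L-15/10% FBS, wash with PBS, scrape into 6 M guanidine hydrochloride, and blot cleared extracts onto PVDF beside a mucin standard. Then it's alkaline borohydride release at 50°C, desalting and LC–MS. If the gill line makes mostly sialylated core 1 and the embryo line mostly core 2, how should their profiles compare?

Alkaline borohydride releases O-glycans from whatever protein is bound to the PVDF, so bovine serum is the main alternative source to consider. Fetuin carries mostly sialylated core 1, which would resemble the expected gill profile. Medium with 10% FBS contains roughly 1 to 2 mg/mL of fetuin, but a few PBS rinses dilute the residual liquid many thousandfold, leaving mainly adsorbed or internalised protein. As a rough estimate, a retained microgram contributes 60 pmol of O-glycan, against hundreds to thousands of picomoles from a dense flask of cells. Serum could therefore add visible core 1 peaks, but would have to rival the cellular pool to obscure the contrast. Both lines also share the same medium, so it would tend to make them look slightly more alike and would not create core 2 dominance in one. A cell-free flask incubated with medium and processed identically would help assign minor peaks.

The chemistry could mislead if it degraded one core selectively. However, guanidine leaves glycans intact and washes away from the blot, while borohydride reduces the released chains promptly and limits peeling. Sialic acids and the core 2 branch survive, although sialic acid O-acetyl groups are lost.

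The profiles should therefore differ clearly. In negative mode, RTgill-W1 should be dominated by monosialylated and disialylated core 1 alditols, with [M−H]⁻ near m/z 675 and 966 if the sialic acid is NeuAc. CHSE-214 should shift towards branched structures with an additional HexNAc, such as m/z 587 and 749 and, if sialylated, 1040 and 1331, the last often appearing doubly charged near 665. Some core 1 is likely in both lines. MS/MS should confirm the core 2 branch, since composition alone cannot distinguish it from extended core 1, and the comparison is best expressed as each structure's share of total glycan signal.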